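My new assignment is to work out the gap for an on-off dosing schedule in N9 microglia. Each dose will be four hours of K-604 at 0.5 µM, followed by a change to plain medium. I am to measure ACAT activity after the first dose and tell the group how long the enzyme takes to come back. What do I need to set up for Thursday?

My instinct is to pulse the cells with labeled oleate, but that signal climbs well past vehicle once K-604 comes off. Extra cholesterol near ACAT1 is a likely reason, though unproven. Whatever the cause, I can't time the enzyme with it.

I need lysates in cholesterol-rich mixed micelles, where activity just comes back to control in roughly an hour. Won't detergent and dilution erase the inhibition? No, at this dose it still shows.

That means paired drug and vehicle six-well plates, washed alike, collected before washing and 30, 60 and 120 minutes afterward. Each well gets 75 µL of lysis buffer (2.5% CHAPS, 1 M KCl, 50 mM Tris, 1 mM EDTA, protease inhibitors). Then 10 µL goes into 100 µL of 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol. I'll allow ten minutes with radiolabeled oleoyl-CoA at 37°C, extract in 2:1 chloroform:methanol, run TLC and count the cholesteryl ester.

My number is 100 times treated activity per milligram of protein, divided by the same-time vehicle value. I'll order the oleoyl-CoA today.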